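Dear colleague,

A little extra ferrous iron in an oxygenase assay can replace the enzyme's true product, a peroxide ring, with an isomer of identical mass. Free iron probably breaks the ring and sets off a rearrangement, for which the enzyme gets the credit. Conditions meant to reveal a molecule can remodel it first.

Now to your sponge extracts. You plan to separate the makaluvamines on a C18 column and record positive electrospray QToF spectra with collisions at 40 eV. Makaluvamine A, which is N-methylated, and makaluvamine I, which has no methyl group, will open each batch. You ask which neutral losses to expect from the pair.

Your collisions, like that iron, do chemistry before you see anything, so what comes out needn't mirror what went in. The ring core is your susceptible molecule. No analogy could tell you what it sheds, but the answer is known: expect both standards to lose •CH₃. Makaluvamine I loses CH₄ too, apparently by rearranging. Read literally, such losses would fill your extracts with false N-methyl compounds.

Neither loss establishes N-methylation, however accurately measured. Identify the class first, using HCN and CH₃NO losses for unbranched makaluvamines. Then require an extra 14.0157 Da in both precursor and core fragments, the protonated core moving from m/z 188.0818 to 202.0975. Check that this separates your standards, and write "putative N-methyl" only when those shifts agree or a reference spectrum matches.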